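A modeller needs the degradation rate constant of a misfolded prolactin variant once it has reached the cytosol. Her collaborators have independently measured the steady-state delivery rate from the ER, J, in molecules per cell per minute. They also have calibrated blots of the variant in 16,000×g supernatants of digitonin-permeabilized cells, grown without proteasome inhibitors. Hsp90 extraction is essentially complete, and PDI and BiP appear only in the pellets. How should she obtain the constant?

Most people would divide J by the supernatant amount, S. For first-order degradation at steady state, J = kC, where C is the free cytosolic pool, so this assumes S = C.

But the spin removes bulk ER while leaving small vesicles suspended. Calling their cargo V gives S = C + V. PDI and BiP cannot establish that V is zero, since they largely stay in the ER. Hence S is an upper bound on C, and

J/S = k × C/(C + V).

If half the signal is enclosed, the estimate of k is halved. V can range from a minor share to all of S, and the evidence is only qualitative, so she must measure it.

Centrifuging at 100,000×g for 30 minutes at 4°C removes V. She should verify that ERGIC-53 is cleared and Hsp90 remains, then digest both supernatants with trypsin, with and without Triton X-100. Only accessible protein disappears without detergent.

The cleared, accessible amount per cell estimates C, giving k = J/C, provided aggregated and surface-bound pools are negligible. If nothing detectable remains, these blots cannot supply a value for k.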